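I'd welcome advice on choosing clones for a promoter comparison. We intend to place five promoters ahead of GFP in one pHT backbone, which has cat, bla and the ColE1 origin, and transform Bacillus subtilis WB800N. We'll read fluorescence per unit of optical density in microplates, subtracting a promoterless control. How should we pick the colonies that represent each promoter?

Autofluorescence would be most people's concern, and your subtraction covers it. Less obviously, you are treating a ready-made host as a neutral container. Strains come with unrecorded differences that masquerade as effects of whatever you vary. In group B Streptococcus, a handy reference strain gives a misleadingly low reading for one gene because it lacks its relatives' DNA methylation.

Your host could make a strong promoter look weak by altering gene dosage. WB800N harbours a chromosomal pBR322-derived plasmid that shares bla, ColE1 and cat sequence with your backbone. Recombination can leave a resistant clone with an integrated reporter, or just the marker, though the frequency is unknown. Backbone PCR won't help, since the host itself supplies the template.

Use the remnant-free strain KO7 if you can. Otherwise, restreak several colonies per promoter, screen across the vector-insert junction, and miniprep after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Include untransformed cells, and compare only clones that show free plasmid and the original construct's whole digest pattern.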